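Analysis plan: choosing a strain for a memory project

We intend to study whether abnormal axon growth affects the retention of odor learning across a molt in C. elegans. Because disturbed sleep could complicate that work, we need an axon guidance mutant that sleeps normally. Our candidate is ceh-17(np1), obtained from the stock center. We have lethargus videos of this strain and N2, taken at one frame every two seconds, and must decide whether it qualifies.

The usual criterion would be total quiescence similar to N2, but this stock can meet it while sleeping abnormally. It carries fln-2(ot611), and that allele or another background variant conceals reduced quiescence.

We will therefore sequence the ot611 site in all strains and mating males, backcross to verified N2, and confirm retention of np1 and loss of ot611. N2, stock and outcrossed animals will be recorded together.

Frame differences below 1% of body size will count as quiescence, with thresholds checked on paralyzed and awake larvae. Quiescent runs exceeding six seconds will count as sleep. We will report quiescent fractions in ten-minute windows, bout durations, transitions, lethargus length and waking activity.

We will model sleep bout duration using genotype, preceding motion duration and their interaction, with a random effect for animal. We expect both mutant lines to show impaired lengthening of sleep after activity.

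A defect in either totals or this relationship will disqualify the candidate. We will not attribute masking to fln-2 without reintroducing ot611 alone.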